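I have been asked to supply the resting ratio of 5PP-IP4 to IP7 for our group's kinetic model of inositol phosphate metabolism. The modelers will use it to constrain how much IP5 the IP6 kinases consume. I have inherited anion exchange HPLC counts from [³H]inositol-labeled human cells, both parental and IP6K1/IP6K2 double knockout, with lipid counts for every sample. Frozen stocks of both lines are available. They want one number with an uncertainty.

The natural first move is to divide the parental peak at the 5PP-IP4 position by the IP7 peak. That would hand the model an inflated numerator, since something else seems to elute there. Nor should I enter zero just because the knockout still has a peak. Despite fast turnover, the resting signal can be mainly IP6K-dependent. I need to work out how much of it is.

Is my knockout a true blank for the enzymes? I will check that IP6K3, IP7 and IP8 are all undetectable. If so, leftover counts need not mean leftover activity.

My biggest worry is the fraction size. I(2,3,4,5,6)P5, or its mirror image I(1,2,4,5,6)P5, comes off slightly earlier and can increase when the kinases are gone. If it leaks into my window, I will subtract far too much. I need markers for both positions, so I will incubate recombinant IP6K1 with labeled IP6 and ADP for the earlier one, and with labeled I(1,3,4,5,6)P5 and an ATP-regenerating system for the later.

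If the old runs merge the peaks, I must start again. That means about five days of parallel labeling in inositol-free medium with dialyzed serum, extraction with cold 1 M perchloric acid, and finer fractions.

With separate integrals, I can divide each by its lipid counts and calculate R, knockout over parental, at the 5PP-IP4 position. The number I want is (1 − R) × parental peak ÷ parental IP7. I will calculate it within each of at least three experiments and send the mean and spread.

My covering note must say that the subtracted material is unidentified and assumed constant. Should it rise in the knockout, my ratio will be low. This behavior is known from just one cell line and separation method, so our own runs have to set the correction.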